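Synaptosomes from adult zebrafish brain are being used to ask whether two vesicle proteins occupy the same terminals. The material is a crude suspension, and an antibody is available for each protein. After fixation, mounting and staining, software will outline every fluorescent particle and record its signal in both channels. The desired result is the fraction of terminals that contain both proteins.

An imaged particle represents one terminal only if nothing else stuck to it or landed beside it. Two singly labeled terminals can thus become one double-positive object in three ways, and the procedure follows from limiting each.

First, fixation can join them. Formaldehyde clumps suspended synaptosomes despite short exposure, cold and glycine, probably because its reactions reverse and escape quenching. Filtering by size misses small pairs. We therefore need stable bonds and a permanent quench, which ethylene glycol bis(succinimidyl succinate), or EGS, provides.

Since EGS reacts with amines, resuspend in ice-cold PBS without Tris, and pass the material once through a 27-gauge needle. Since it dissolves poorly in water, prepare it fresh at 100 mM in dry DMSO. Fix at 2–2.5 mM for 10 minutes, then stop the reaction with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.

Second, terminals aggregate without fixative, especially when pelleted or left waiting. Handling should therefore be quick, with few spins. Their negative charge lets positive glass capture them without centrifugation or surface crosslinking. Leave them on polylysine-coated coverslips for an hour, rinse twice with PBS, permeabilize in 0.05% Triton X-100 for 10 minutes, block, and stain with antibodies validated after EGS.

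Third, separate terminals can land together. This becomes more likely with crowding, so use a dilution series to find a loading where chance neighbors are rare.

The first two routes also need controls. Matching brightfield size distributions in fixed and unfixed aliquots, plated equally densely, argue against fixation-induced clumping. This matters in zebrafish, because the evidence for EGS is qualitative and comes from mouse cortex. However, both aliquots could contain aggregates. Before trusting colocalization, dye two portions differently, mix them before processing, and count two-color particles. That count underestimates aggregation, since same-color pairs go unnoticed.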